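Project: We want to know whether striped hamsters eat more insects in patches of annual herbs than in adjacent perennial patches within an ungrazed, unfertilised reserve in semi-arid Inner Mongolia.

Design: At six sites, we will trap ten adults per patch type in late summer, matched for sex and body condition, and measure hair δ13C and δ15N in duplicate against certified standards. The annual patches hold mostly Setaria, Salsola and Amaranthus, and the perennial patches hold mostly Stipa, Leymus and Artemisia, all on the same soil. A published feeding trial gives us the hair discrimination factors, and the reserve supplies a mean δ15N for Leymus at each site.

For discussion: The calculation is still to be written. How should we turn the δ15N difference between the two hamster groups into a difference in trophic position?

Our two patch types differ in plants that may carry quite different nitrogen signatures. Salsola and Amaranthus generally form few mycorrhizal associations and tend to exploit readily available nitrate, whereas Stipa, Leymus and Artemisia rely more on fungal partners and conserve nitrogen between seasons. Those differences can shift plant δ15N by a few per mil on the same soil. We should expect the annuals may be heavier, although results differ between studies and we cannot be sure of the direction or size without measuring them.

The usual calculation divides the difference between consumers by the enrichment per trophic step, which works when both groups feed from the same baseline. Subtracting one Leymus value per site does not secure that, because it simply cancels from the comparison within each site. With a trophic step of roughly 3‰, a plant difference of 1.5‰ could look like half a trophic level even if the hamsters ate identical proportions of insects.

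The absence of grazing and fertiliser removes two obvious sources of uneven enrichment, but leaves this one intact. Matching sex and condition limits physiological differences, and our standards and duplicates address analytical error. The feeding trial gives the offset from diet to hair, which should also largely cancel between groups.

Carbon will help, because our annuals are mostly C4 and our perennials mostly C3. Hair δ13C can therefore indicate how much each animal drew on either food web, including by crossing between patches. It cannot by itself distinguish eating seeds from eating insects that fed on those plants.

We should therefore collect the dominant food plants, especially their seeds, and the likely insect prey from both patch types at every site, as close to the period of hair growth as possible. For each hamster, we subtract the hair discrimination factors, use δ13C to weight the annual and perennial plant baselines, and subtract that baseline from its δ15N. Dividing the remainder by the measured enrichment from plants to insect prey estimates the insect share of dietary nitrogen, our index of trophic position above a pure herbivore. We then compare groups within the six sites, carrying the baseline uncertainty through. Without those samples, we should report only an isotopic difference.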